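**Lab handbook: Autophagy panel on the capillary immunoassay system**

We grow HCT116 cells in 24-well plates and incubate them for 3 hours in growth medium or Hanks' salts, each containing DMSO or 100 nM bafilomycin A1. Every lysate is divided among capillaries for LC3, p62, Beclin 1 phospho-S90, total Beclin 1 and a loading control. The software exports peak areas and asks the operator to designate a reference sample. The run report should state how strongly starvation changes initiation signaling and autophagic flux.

1. **Calculate starvation signaling from the DMSO wells only.** Define P as the phospho-S90 peak area divided by the total Beclin 1 area, and report P(salts, DMSO)/P(growth medium, DMSO). Our bafilomycin treatment can itself induce S90 phosphorylation in fed cells. Designating those cells as the reference can therefore shrink the apparent response, whichever instrument reads the lysate.

2. **Record the inhibitor's effect separately.** Use P(growth medium, bafilomycin)/P(growth medium, DMSO). Its size is not well established, so measure it in our cells. Do not subtract it from the starved, treated wells, because the two stimuli may not add.

3. **Inspect the pattern before rejecting a run.** Expect low phospho-S90 in fed DMSO wells and elevated, possibly unequal, peaks in the other three conditions. LC3-II should be highest with starvation plus drug. A phospho peak in fed, treated wells is no reason to discard the medium or antibody.

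4. **Include separate scavenger wells.** Give fed cells 5 mM N-acetylcysteine for 1 hour before DMSO or bafilomycin. Vacuolar ATPase inhibition can generate reactive oxygen species, and disappearance of the induced peak supports that explanation, which still rests on little evidence. Exclude these wells from flux calculations, because antioxidants can affect autophagy.

5. **Calculate flux within each medium.** Subtract loading-normalized LC3-II with DMSO from that with bafilomycin. Compare the result with p62 loss in DMSO wells, because S90 phosphorylation promotes autophagy and the drug might inflate basal flux. That bias remains unproven.

6. **Shorten treatment if the drug response approaches the starvation response.** Choose a time at which LC3-II accumulates while P stays near baseline. Test any replacement inhibitor too, since its behavior cannot be assumed.

7. **Verify uncertain peaks with Beclin 1 S90A.** This mutant cannot be phosphorylated at the site, so it should give no specific phospho signal.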